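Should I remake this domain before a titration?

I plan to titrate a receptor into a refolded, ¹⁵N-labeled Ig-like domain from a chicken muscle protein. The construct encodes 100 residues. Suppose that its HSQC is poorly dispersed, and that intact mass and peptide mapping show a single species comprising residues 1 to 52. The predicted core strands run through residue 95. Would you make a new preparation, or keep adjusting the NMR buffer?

Make a new preparation. With an intact refolded domain, poor dispersion is worth a second look at 20 μM in 10 mM CHAPS, conditions in which TGM-D1 shows many dispersed peaks. Your protein, however, would end at residue 52, leaving out nearly half the domain, including core strands. Neither dilution nor detergent can supply those residues. Sequence the plasmid to look for a premature stop, and if it is correct, look for cleavage during expression and purification. Fix the cause, confirm the full-length mass, and record a fresh HSQC before titrating.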